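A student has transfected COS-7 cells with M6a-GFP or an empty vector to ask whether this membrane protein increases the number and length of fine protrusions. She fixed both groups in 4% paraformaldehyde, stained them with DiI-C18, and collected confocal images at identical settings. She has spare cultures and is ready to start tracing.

**1. Most people would trace DiI in both groups. Why can that mislead?**

Induced tubules can be only 100–200 nm wide, and DiI can fill them poorly. Missed tubules and tips then lower counts and lengths mainly in the M6a group, shrinking the effect despite identical staining. Phalloidin also misses their actin-poor distal parts. The evidence is qualitative and comes from one protein, so she must estimate her own undercount.

**2. What should she trace, and how can she check it?**

She should trace GFP, replacing the empty vector with a GFP-tagged membrane protein that reaches the surface without inducing tubules. Soluble GFP is a poor match because tubules hold little cytoplasm.

If she needs a shared stain, NBD-C6-sphingomyelin reaches the tips better. It overlaps GFP, so both constructs need red tags. She should fix in 4% paraformaldehyde for 30–60 minutes, stain at 5 µM in PBS for 1–3 hours at room temperature, and rinse gently without detergent.

To validate any stain, she traces the same cells independently in both channels, especially the longest tubules. Detection is stain count divided by tag count. Coverage is stained length divided by tagged length for matched tubules. If either falls below one by more than her repeat-tracing error, she changes labels or optimizes and revalidates.

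**3. Can she then score the fixed cells?**

First she must compare tag-channel counts and lengths live and after fixation in both groups. Fixation can shorten protrusions or remove about half, although M6a losses are unmeasured. Comparing channels cannot reveal this because both lose the same structures. If either measure falls, she should image live, quickly and gently.

She then counts protrusions above a preset length, such as 5 µm, in about 30 cells per construct, keeping all lengths if short ones matter and scoring detached fragments separately. Even fixed tubules can tremble, so she should compare repeated fast scans.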